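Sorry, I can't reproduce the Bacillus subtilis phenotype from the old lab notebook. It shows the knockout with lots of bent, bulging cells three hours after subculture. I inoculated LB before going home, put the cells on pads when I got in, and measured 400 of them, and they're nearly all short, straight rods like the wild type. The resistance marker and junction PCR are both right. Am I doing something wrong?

My best bet is that you're looking at the wrong growth phase. The notebook describes cells three hours after subculture, when they're growing fast, whereas your overnight culture was in stationary phase. Many shape defects only show during rapid elongation, and by morning the misshapen cells may have lysed or divided into short rods.

Dilute an overnight culture to an OD600 of about 0.02 in warm LB and shake it at 37°C, with wild type alongside. Image at two, three and four hours, recording the OD, and aim to catch 0.2 to 0.6. Make the pads with growth medium and image promptly, since B. subtilis deteriorates when short of oxygen.

If growing cells still look normal, check the medium against the notebook. Magnesium rescues many cell wall mutants, and its level varies between batches of LB. Try another batch, with and without 20 mM magnesium sulfate. Bulging that disappears with the supplement would support this.

The remaining suspect is a suppressor, which would leave both the marker and junction PCR intact. Streak the earliest frozen stock and test several colonies, including small ones. Failing that, transform the knockout into fresh wild type. Maintain it with added magnesium to reduce selection for suppressors, and wash that out before the experiment.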